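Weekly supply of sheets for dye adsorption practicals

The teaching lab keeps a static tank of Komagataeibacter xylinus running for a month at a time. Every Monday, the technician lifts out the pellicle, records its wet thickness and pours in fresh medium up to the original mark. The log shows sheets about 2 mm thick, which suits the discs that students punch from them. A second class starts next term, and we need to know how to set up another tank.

Most people would simply copy the existing tank, and that is the correct choice.

1. Keep the present order of work, with harvest before refilling. Medium poured onto a floating pellicle can sink it, so repeated feeding tends to build a pile of loose layers. Anyone growing one thick slab therefore anchors the first pellicle in 1 mm mesh fixed at the starting surface. On Mondays, our pellicle is already out when the medium goes in, leaving nothing to submerge.

2. Set up a matching tank with the same medium, depth and inoculum, so that both classes receive similar material. Leave the surface free of mesh, since each sheet should lift straight out.

3. Let it stand undisturbed for the week, because sloshing can push a young film under.

4. Remove the whole pellicle with sterile forceps, then refill to the mark. Cells remaining in the liquid will start the next sheet.

5. Log the thickness to track consistency, and wash the sheet well so that residual medium does not colour the students' solutions.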